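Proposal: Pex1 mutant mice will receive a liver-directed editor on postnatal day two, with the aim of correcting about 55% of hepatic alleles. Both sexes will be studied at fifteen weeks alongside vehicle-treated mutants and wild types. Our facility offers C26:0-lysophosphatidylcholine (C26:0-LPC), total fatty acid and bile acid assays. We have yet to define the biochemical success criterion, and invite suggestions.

Review: These assays may look like interchangeable views of one defect, but they sample different chemical pools. How far a pool shrinks after treatment depends on what feeds it and what removes it, and a total can recover while one of its small components is unchanged.

Your fatty acid assay hydrolyzes lipids and counts C26:0 chains from all of them, while the LPC assay counts one species. In this model, expect total hepatic C26:0, histology and gene expression to approach wild type, with roughly no reduction in C26:0-LPC, even in liver. Why it persists is not known. A criterion requiring it to fall would fail an effective treatment.

Define success by total hepatic C26:0, hepatic C27 bile acid intermediates, and phytanic and pristanic acids in liver and plasma. Confirm that each separates your controls, then express rescue as (untreated − treated) / (untreated − wild type), with a confidence interval. State in advance that you expect values near one for those markers and near zero for C26:0-LPC, and divide each liver so that all three assays come from the same animal.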